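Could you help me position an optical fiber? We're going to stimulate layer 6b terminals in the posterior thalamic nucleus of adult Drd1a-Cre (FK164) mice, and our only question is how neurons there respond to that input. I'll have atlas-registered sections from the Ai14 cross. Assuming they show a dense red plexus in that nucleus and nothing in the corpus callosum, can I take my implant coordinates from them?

Yes, you can. Reporter maps become misleading when an empty region, such as the callosum in this line, is taken to lack a projection. Your coordinates depend on axons you can see, and reporter and viral labeling agree on this dense input to higher order thalamus. No additional tracing is needed.

Outline the plexus on your registered sections, find its center, and convert that position to stereotaxic coordinates. Then implant the fiber with its tip just above the labeled field, following your usual procedure.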